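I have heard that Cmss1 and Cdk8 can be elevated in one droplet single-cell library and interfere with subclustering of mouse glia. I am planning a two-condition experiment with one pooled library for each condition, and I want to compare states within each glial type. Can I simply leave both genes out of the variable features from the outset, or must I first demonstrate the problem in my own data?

You can leave them out from the outset. The reasoning follows from how the data are made.

1. All cells in a library share a pool of animals and a preparation. In your design they also share a condition, so an observed difference combines contributions from all three.

2. Assume, for illustration, that a gene's normalized value is x = s + b + e, where s reflects cell state, b is an offset common to the library, and e is independent noise. Additivity is our assumption. That these two genes can shift across glial types is known, while the cause could be technical or real expression tied to mice or genotype.

3. Under this model, an offset difference d adds d² to the expected squared distance between otherwise similar cells from different libraries. The two genes together add d₁² + d₂², measured on the scale supplied to PCA. Within one cell type, where other differences are modest, that can alter which cells become neighbors.

4. Mitochondrial, ribosomal, sex and dissociation lists leave both terms in place, and ambient correction may do so too. Omitting the genes from the features removes their terms whatever the cause. In unaffected libraries, you give up at most two features among thousands.

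To apply this, collect your usual exclusions in `exclude` and check the symbols against your annotation. Include any overexpressed transgene and its pseudogenes. For each cell type, select variable features and then run:

```r
exclude <- c(exclude, "Cmss1", "Cdk8", "Gm42418", "Malat1")
VariableFeatures(cells) <- setdiff(VariableFeatures(cells), exclude)
cells <- RunPCA(cells)
```

The two additional noncoding RNAs can also bring unwanted variation. The argument makes exclusion a good bet, but does not show that this list outperforms others. Nor does it resolve the confounding in step 1, which takes replicate libraries.

Unless these genes are themselves your subject, exclude them without a prior test, retain their counts, and call neither a condition effect without replication.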